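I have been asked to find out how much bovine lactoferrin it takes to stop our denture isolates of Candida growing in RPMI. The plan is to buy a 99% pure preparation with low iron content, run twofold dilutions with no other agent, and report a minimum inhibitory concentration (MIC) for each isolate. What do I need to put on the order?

I need two lactoferrins, the second preferably a dairy powder known to inhibit yeasts. With only one, I could call these isolates insensitive when I had merely bought a weak product. The certificate won't protect me, because very pure material can need around eight times the concentration that a dairy powder does, even when both have had their iron stripped in the same way. Nobody knows why. Few products underlie that finding, so I shouldn't assume the pure one will lose, either.

My first plates will carry both products, in replicate, with our isolates in our RPMI. If both give measurable MICs that agree within replicate scatter, I can note the lot number and continue.

Otherwise I'll split each into untreated, iron-depleted and iron-loaded portions, remeasure protein, determine iron by ICP-MS, and assay everything together. Portions of one product will show me what iron does. The two depleted portions will show whether source still matters at similarly low saturation.

I'll order both and let the MICs choose the lot for the survey.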